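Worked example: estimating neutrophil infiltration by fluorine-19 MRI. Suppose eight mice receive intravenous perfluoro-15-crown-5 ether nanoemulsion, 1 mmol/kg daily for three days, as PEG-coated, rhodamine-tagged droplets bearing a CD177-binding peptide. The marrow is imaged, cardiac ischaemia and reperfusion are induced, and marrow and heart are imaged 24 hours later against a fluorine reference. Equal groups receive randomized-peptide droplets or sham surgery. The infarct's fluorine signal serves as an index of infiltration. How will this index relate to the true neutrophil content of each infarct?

The fluorine signal measures the amount of crown ether in the tissue. Its twenty equivalent fluorines give one resonance, and tissue background is negligible. Because dosing precedes injury, the infarct signal should approximate the number of labelled neutrophils that arrive multiplied by their average load.

The first risk is that fluorine arrives by another route, as free droplets leaking through damaged vessels or as cargo in monocytes. To dominate, this would have to rival delivery by neutrophils. PEG coating suppresses nonspecific uptake, although it also prolongs circulation, and neutrophils are the main recruited cells at 24 hours. A modest background is therefore likely. If targeting contributed nothing, infarcts would look alike with targeted and randomized-peptide droplets, while sham animals would reveal blood-pool and surgical signal.

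The second risk is incomplete labelling, since uptake varies and some neutrophils mature after the final dose. However, those recruited on the first day come largely from the existing blood and marrow reserve, which three days of dosing has exposed. A similar labelled fraction across mice lowers the slope without destroying proportionality, and the baseline marrow image helps identify poorly loaded animals.

The third risk is that the inert label outlasts its carrier, remaining after neutrophils die or are engulfed. This would matter after several days, when neutrophil numbers fall. At 24 hours, accumulation is near its peak, so cumulative arrival and current content should still be close.

The index should therefore rise approximately linearly with the true neutrophil content of each infarct, with a small background and some scatter from loading differences. It should clearly exceed both controls and serve as a valid relative measure at this time point. Conversion to absolute cell numbers would require calibration against tissue neutrophil counts, with the rhodamine tag giving the labelled fraction.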